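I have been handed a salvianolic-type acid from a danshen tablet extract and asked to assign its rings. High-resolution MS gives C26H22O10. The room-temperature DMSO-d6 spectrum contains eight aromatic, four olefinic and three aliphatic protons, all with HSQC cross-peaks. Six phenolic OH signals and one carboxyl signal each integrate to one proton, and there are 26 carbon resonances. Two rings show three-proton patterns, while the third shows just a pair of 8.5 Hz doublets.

Most people would start by reading those doublets as adjacent protons on a tetrasubstituted ring, and that is my inclination too.

That reading goes wrong when an acid of this family has aromatic or oxymethine signals too broad to see in DMSO-d6, particularly around an aryl ether next to a carboxyl group. With hydrogens unaccounted for, I would regard my count as a minimum, add a few microlitres of D2O and recount. I would follow with warm HSQC and HMBC if gaps remained.

Here, though, eight plus four plus three makes fifteen C–H protons, and seven exchangeable protons have actually been observed. That leaves 22 − 15 − 7 = 0, so the formula has no room for a hidden proton. All 26 carbons are present as well, and the two doublets account for each other's splitting.

I therefore have no reason to add D2O or heat the sample. I will assign two trisubstituted rings and one tetrasubstituted ring, then connect the units with an ordinary room-temperature HMBC.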